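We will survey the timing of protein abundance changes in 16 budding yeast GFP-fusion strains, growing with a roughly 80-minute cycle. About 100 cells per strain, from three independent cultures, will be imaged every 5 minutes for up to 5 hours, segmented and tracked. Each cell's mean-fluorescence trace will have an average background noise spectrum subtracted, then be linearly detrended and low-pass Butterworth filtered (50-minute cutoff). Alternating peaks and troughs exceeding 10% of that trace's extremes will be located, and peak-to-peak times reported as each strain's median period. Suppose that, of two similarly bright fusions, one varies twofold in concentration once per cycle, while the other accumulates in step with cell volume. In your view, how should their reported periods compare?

The two reported periods will probably be similar, about 80 minutes for the oscillating fusion and roughly 60 to 90 for the other, but only the first reliably reflects a concentration rhythm.

Mean fluorescence tracks concentration, so a protein accumulating in step with volume gives an essentially flat trace plus noise. Subtracting an average noise spectrum leaves each cell's random fluctuations behind. The filter then smooths these into waves whose peaks are spaced somewhat more widely than the 50-minute cutoff, which is unfortunately close to your cycle length. Because the 10% threshold scales to each trace's own extremes, even tiny waves pass. Measuring 100 cells only makes the artificial median more reproducible.

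Before assigning a period, require the unfiltered traces to show amplitude or spectral power above that of a similarly bright, constant-concentration control. Run that control and time-shuffled traces through the same pipeline, and check whether peaks align with budding. Report strains that fail as having no detectable oscillation.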